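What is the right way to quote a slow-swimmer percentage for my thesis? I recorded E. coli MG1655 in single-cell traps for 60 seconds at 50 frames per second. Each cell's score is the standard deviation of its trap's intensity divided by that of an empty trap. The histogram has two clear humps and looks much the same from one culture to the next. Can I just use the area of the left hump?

The standard move is to read two Gaussian weights as two cell types, but it counts temporarily slow cells as permanently slow. In tight traps, one swimmer can alternate between high and low motion. Every culture shares that bias, so agreement between them cannot exclude it.

Recalculate your ratio in rolling 5-second windows and plot it for individual cells. Any cell visiting both levels shows that the humps partly reflect passing states. If the pooled window values, weighted equally by cell, are bimodal, fit two Gaussians and threshold at the crossing of the weighted densities.

Let q be the proportion of a cell's windows under that threshold. Your percentage is the number of cells with q above about 0.9 divided by all cells. Also list switching cells and persistently fast cells, with q below about 0.1, and give mean q as time spent slow. These cutoffs are unvalidated, so vary them.

The size of the overestimate is poorly established, so compare this answer with your left hump. If it is still declining as you extend the analyzed footage to 60 seconds, call it an upper bound.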